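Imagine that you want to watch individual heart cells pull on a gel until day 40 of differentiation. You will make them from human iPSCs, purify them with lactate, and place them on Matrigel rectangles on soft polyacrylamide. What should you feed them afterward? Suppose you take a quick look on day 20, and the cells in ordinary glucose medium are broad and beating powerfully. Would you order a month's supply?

Hold that order. Cells put back on glucose can lead in size and strength on day 20, then weaken and drop out ahead of cells that stayed in glucose-free lactate. Your quick look can crown the eventual loser. Not every lab gets the same result, so find out what your cells do. Divide one batch between the two media and follow about a hundred cells in each all the way to day 40, recording force and how many remain measurable. If lactate preserves both better, and a second batch agrees, leave your cells in lactate.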